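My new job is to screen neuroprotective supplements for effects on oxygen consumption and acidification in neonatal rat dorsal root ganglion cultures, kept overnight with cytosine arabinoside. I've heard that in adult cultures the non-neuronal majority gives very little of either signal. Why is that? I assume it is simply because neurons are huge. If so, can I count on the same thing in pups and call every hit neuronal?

The adult observation is solid: neurons make up about a tenth of the cells, and wells lacking most of them show little respiration or acidification. Size is my best guess at why, but removing neurons doesn't establish it. The remaining cells might also be less active alone than in company. And neonatal neurons are smaller, so even the size argument wouldn't guarantee the same outcome in pups.

I'll measure it, then. Just after plating, I'll rinse some sister wells repeatedly with medium to dislodge neurons. Vehicle and each supplement get their own rinsed wells, since a supplement could act on glia. Next day I'll assay them alongside mixed wells and count with NeuN and DAPI.

My rough non-neuronal share is (rinsed rate ÷ mixed rate) × (mixed non-neuronal count ÷ rinsed non-neuronal count). I'll also compare neuron fractions, because better neuronal survival alone could raise rates per nucleus.

I'll keep mixed cultures wherever that share is too small to explain a hit, and list the other hits as mixed-culture effects.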